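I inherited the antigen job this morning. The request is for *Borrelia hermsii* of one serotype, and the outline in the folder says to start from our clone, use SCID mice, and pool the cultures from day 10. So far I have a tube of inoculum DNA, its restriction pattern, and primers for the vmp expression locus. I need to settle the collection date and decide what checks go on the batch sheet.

Having no antibodies spares the founder, but it does nothing to stop gene conversion. I should assume most cultures will contain detectable variants by day 10, so I will move collection as early as yield allows and limit outgrowth. Day 3 looks promising, although I only have grounds for that in mice with intact immunity. I will type a pilot series first. Each culture then gets its own digest beside the inoculum and a trace inspection. Extra bands or doubled peaks will keep it out of the pool until explained.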